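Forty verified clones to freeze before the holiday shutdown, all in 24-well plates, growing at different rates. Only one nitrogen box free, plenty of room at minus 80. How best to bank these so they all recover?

I'd freeze each clone straight from its well as it becomes ready, making two vials, one for nitrogen and one for minus 80. Forty vials fit easily in one box, and most lines tolerate several weeks at minus 80.

Freeze in batches of eight to ten at about 70 to 90% confluence, feeding the day before. Move fast clones into 6-well plates if time allows. Give slow ones until the last few days, and if they're still sparse, make one good vial for nitrogen.

Assuming an ordinary adherent line:

- Label the vials and make a box map first. Prepare cold 90% FBS with 10% DMSO, or your line's usual freezing medium.
- Detach with 100 to 150 µl of trypsin, quench, and spin at 200 to 300 g for five minutes. Use a fresh tip for every clone, including when aspirating.
- Resuspend in 0.5 ml and divide between two vials. A 6-well will give three or four 0.5 ml vials.
- Get them to minus 80 within about 15 minutes, in a CoolCell or Mr. Frosty. These typically hold 12 to 18 vials, so borrow extras or use a closed polystyrene box.
- The next day, move one set to nitrogen on dry ice. Keep the other at the back of an alarmed freezer.

If time runs short, you can freeze detached cells in sealed plates inside a polystyrene box at minus 80, though recovery is less even and you must thaw a whole plate at once.

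Refeed the emptied wells, since leftover cells usually regrow as a free backup. Test-thaw a spare vial from the first batch while those cultures are still alive.

After the break, thaw quickly, dilute, spin out the DMSO and seed each vial into one well of a 24-well plate, or a 48-well for tiny pellets. Leave selection off for two days, and move the backups you want into nitrogen within a few months.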